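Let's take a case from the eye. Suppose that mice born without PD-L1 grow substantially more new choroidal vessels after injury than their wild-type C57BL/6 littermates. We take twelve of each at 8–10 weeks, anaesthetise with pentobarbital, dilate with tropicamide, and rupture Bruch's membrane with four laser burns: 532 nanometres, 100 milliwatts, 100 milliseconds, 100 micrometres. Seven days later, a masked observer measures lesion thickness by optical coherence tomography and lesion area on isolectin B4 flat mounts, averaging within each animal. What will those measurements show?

I first need to consider what each measurement responds to. Optical coherence tomography detects scattered light, so lesion thickness includes vessels, inflammatory cells, fluid and scar. Isolectin B4 binds sugars on endothelium, but also labels activated microglia and macrophages. Since PD-L1 restrains inflammation, I could imagine somewhat thicker, more strongly stained lesions in knockouts even with no extra vessels.

If that were all that happened, I would expect scattered rounded or branched cells around a vascular network of unchanged size. Here, though, substantially greater vessel growth is the premise. By day seven, much of the early swelling has subsided and the new network is well developed, so it should account for much of the outlined area. Extra inflammatory cells might enlarge the difference somewhat. To hide it, the wild-type lesions would need considerably more nonvascular material, and I see no reason to expect that.

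I also wonder whether lifelong absence of PD-L1 could change the eye before injury. A difference in pigmentation, ocular clarity or Bruch's membrane could change the effective burn, but it would have to be pronounced to cancel substantial extra growth. These are young adult littermates on the same pigmented background, and PD-L1-deficient mice are broadly healthy when unchallenged, so that seems unlikely. Systemic immune effects could contribute to the extra growth, which limits any claim that PD-L1 acts locally, but does not change what is measured. The laser settings and timing are conventional for this model.

I expect the knockouts to show thicker lesions on tomography and larger isolectin B4-positive areas than their wild-type littermates at day seven. Area will probably reflect the extra vessel growth more directly, and the two measures need not rise by the same proportion.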